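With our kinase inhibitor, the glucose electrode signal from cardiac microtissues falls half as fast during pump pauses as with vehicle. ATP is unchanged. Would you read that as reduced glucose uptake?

Provisionally, yes. A halved slope suggests lower net glucose uptake, but I'd want to exclude an effect on the sensor before reporting it. Unchanged ATP argues against major cell loss, but says little about flux, because cardiomyocytes hold ATP steady by switching fuels or doing less work.

The quickest check is to run tissue-free chambers through the same pauses with inhibitor and with vehicle, at matched DMSO and two or three glucose concentrations. Some compounds oxidise at the electrode, foul it or inhibit the enzyme, and halved sensitivity would give exactly your result. If the current under perfusion is unchanged when the drug arrives and the calibrations match, that worry largely goes away. Otherwise, calibrate with the drug present. Compare blank-corrected slopes in concentration units, over the same window and normalised to tissue size, ideally with each tissue as its own baseline.

In chambers of a few microlitres, the peroxide that an oxidase electrode detects can also accumulate during pauses and flatten the decline, so half the slope need not mean half the uptake. Some setups are barely affected, so look for climbing blanks and rising current at an enzyme-free electrode. If peroxide is substantial, model it alongside glucose using longer recordings, or take the effect size from the medium assay below.

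Then film the beating. Many kinase inhibitors reduce rate or force, and a quieter tissue needs less glucose. It also stirs the chamber less, which can change the electrode signal by itself. If beating differs, compare the groups while paced at the same rate, or with contraction stopped in both using about 10 µM blebbistatin. A difference that survives arrest points towards a direct metabolic effect.

For confirmation, assay glucose and lactate in spent medium, using a small volume and enough time for glucose to fall by about 20%. Lower glucose consumption with lower lactate release supports reduced glycolysis. If the medium is too rich in glucose to resolve that, use a luminescent 2-deoxyglucose uptake assay.

Timing helps with mechanism. An effect within minutes that washes out suggests direct transporter block or altered beating, whereas one developing over hours favours signalling or expression changes. A structurally unrelated inhibitor of the same kinase will help show whether it is on target. If the sensor controls and medium assay agree, you can confidently report reduced glucose consumption with preserved ATP.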